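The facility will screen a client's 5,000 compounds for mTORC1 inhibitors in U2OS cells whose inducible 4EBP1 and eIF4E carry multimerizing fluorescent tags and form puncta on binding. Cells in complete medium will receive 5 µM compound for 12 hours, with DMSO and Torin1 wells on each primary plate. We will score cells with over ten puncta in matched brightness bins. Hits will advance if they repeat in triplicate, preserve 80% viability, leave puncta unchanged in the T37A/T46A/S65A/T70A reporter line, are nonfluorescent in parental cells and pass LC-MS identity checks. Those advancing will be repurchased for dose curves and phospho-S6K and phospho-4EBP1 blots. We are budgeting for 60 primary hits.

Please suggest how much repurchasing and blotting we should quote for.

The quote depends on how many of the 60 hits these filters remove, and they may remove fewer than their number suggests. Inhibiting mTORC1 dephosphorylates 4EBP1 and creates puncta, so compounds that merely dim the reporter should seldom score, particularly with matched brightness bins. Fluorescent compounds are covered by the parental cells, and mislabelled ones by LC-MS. The mutant line is different, because it could remove the compounds we want. A counter-screen is safe only if a true positive passes it, and the plan never tests that. Experiments with these reporters, though few so far, suggest something their design would not predict: the four-alanine version can still gain puncta under mTORC1 inhibition. Requiring no change could then reject real inhibitors and make the follow-up look misleadingly cheap.

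Not every lab sees this, so run the mutant beside wild type for twelve hours with vehicle or 50 nM Torin1 before screening, comparing cells of equal brightness. Keep the filter only if the mutant scores equally high with and without drug. Otherwise, advance compounds on the other four criteria and let the blots decide.

I would assume no savings from that filter and quote per compound, with a ceiling of 60 repurchases and dose curves. One concentration in two biological replicates means up to 120 treated lysates, plus DMSO and Torin1 controls, probed for both targets.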